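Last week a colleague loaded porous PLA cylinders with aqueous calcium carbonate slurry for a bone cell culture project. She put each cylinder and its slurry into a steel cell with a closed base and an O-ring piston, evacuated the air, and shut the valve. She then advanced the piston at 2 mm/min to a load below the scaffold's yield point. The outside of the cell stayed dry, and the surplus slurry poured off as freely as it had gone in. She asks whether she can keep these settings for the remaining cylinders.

She can keep them. The setting worth a second look is the 2 mm/min, because slow pressing can leave a scarce coating when concentrated slurry sits in a mould that lets water out. The likely explanation, still unproven, is that water drains during the long stroke and the slurry stiffens before it enters the pores. In such a mould, the remedy is to press at about 100–200 mm/min straight to the target force.

Her cell, however, is sealed. The base is closed, the piston has an O-ring, and the valve is shut during pressing. The dry exterior and pourable surplus confirm that the water stays in the slurry. Filling has no drainage to compete with, so there is no reason on that account to go faster, and a fast stroke against confined liquid could easily overshoot the load.

She should press the remaining cylinders in the same way and finish them as planned. The usual checks apply: weigh the washed, dried pieces against their starting masses, and section one to inspect the interior.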